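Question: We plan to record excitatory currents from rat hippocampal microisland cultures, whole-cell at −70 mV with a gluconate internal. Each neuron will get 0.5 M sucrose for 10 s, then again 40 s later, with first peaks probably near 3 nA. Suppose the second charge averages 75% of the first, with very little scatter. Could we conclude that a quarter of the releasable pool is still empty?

Best answer: Your two measurements are separated by a treatment that acts on the whole cell, including the part you measure through. If it hampers the production of the signal, the loss gets credited to the biology. Pharmacologists meet this with importazole, a nuclear import blocker that can also lower the abundance of the tagged test protein, possibly by hindering its expression, so that the block looks stronger than it is.

You measure through the pipette's opening into the cell. Added resistance there takes driving force away from large currents, so some of your missing quarter could be vesicles that were released but under-recorded. Low scatter is no defence, since the error can repeat in every cell.

Sucrose can cause just such a rise, about twofold by the second pulse, although that number rests on one lab's experience. Put a 5 mV hyperpolarizing step roughly 100 ms ahead of each pulse, and divide it by the peak capacitive current to get access resistance. Checks at the beginning and end alone can miss a reversible rise. Publish both values, and describe 75% as relative recovery, for comparison with groups having similar currents and resistance changes.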